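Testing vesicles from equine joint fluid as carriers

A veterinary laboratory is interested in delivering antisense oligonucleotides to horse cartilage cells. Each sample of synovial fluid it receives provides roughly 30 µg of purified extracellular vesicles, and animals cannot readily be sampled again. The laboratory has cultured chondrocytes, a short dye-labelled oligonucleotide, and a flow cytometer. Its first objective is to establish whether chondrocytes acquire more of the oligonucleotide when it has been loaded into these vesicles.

The decisive choice is to omit purification after loading. Ultracentrifugation seems the natural way to discard unincorporated oligonucleotide, yet one run can strip a sample this small of almost all its vesicle-bound fluorescence. The resulting dark cells say nothing about the carrier. Free oligonucleotide should instead be accounted for with a control.

1. Combine 30 µg of vesicles and 1 nmol of oligonucleotide in 20 µL of Opti-MEM. Prepare an identical tube without vesicles.
2. Freeze both in liquid nitrogen, keep them at −80 °C for 10 minutes, thaw at 25 °C, and shake for 10 minutes at 700 rpm. Complete three cycles.
3. Transfer each tube's entire contents to about 100,000 chondrocytes, in a final 250 µL of medium containing vesicle-depleted serum. Both wells now hold 1 nmol ÷ 250 µL = 4 µM. Total input is matched because most of it probably remains unloaded.
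4. Include untreated cells and a lipofection positive control.
5. Incubate for 4 hours, wash the cells, and analyse them by flow cytometry.
6. Calculate vesicle-dependent signal as F(loaded vesicles) − F(free oligonucleotide), where F is cellular fluorescence. Report the percentage of positive cells too.

A small difference calls for titrating the vesicle dose. An excess establishes neither encapsulation nor arrival in the cytosol.

Confirm loading by binding a parallel preparation to 4 µm aldehyde/sulfate latex beads and washing them at low speed. Beads given only oligonucleotide should remain dark. The evidence for losses during spinning comes from one laboratory and may not extend to equine material, so test any proposed cleanup by comparing beads before and after it. The readout is not proportional to recovery, but staining a vesicle marker helps distinguish lost vesicles from released cargo.

If chondrocytes readily take up the naked oligonucleotide, or the loaded dose must be known, purification becomes necessary. Pool more material and verify recovery first.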